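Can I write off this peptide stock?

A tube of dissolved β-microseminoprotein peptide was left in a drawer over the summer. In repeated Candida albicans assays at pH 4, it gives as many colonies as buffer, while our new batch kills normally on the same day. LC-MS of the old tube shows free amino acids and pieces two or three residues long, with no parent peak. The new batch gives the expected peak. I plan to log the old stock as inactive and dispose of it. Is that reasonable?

A quick verdict from colony counts can mistake inhibited β-microseminoprotein peptide for ruined peptide. That happens when the molecule survives storage intact but stops killing, probably because traces of calcium have bound to it. For such a stock, you would premix it with equimolar EDTA and compare it with an EDTA-only control before giving up.

Your LC-MS result settles the matter, however. The parent peptide is gone, and you can see the small pieces it has broken into. The new batch shows that the instrument would have detected intact material. EDTA can take calcium away from a peptide, but it cannot rejoin a cleaved backbone, so a rescue experiment would not change your decision.

Your ordinary reading is therefore correct. Work out killing as 100 × (1 − colonies with old stock / colonies with buffer), which will be near zero, and note that the new batch confirmed the assay was working. Log the tube as degraded and inactive, attach the trace, and dispose of it. Then aliquot and freeze the replacement.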